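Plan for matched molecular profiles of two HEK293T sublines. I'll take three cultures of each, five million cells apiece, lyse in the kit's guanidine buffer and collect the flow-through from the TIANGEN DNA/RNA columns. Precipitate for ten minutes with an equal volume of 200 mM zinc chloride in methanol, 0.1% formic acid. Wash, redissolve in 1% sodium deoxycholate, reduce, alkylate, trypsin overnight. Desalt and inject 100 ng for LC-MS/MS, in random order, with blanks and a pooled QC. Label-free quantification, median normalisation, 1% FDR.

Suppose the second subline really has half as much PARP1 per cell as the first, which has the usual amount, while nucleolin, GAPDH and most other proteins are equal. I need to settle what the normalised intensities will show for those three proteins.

The step to think about first is the passage through the nucleic acid columns, because PARP1 binds DNA and nucleolin binds RNA, and either might be carried off with its partner. However, concentrated guanidine unfolds these proteins and breaks those noncovalent interactions before the lysate meets the silica, so both should mostly flow through. Some protein will adsorb, but losing the same fraction from both sublines leaves the ratio intact. To erase a twofold difference, one subline would need twice the PARP1 recovery of the other, which is unlikely with closely related cells at equal input.

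Precipitation and redissolving could also cost material, and leftover zinc or guanidine could interfere with deoxycholate and trypsin. Your wash should remove most of that carryover, and any remaining effect should be similar across samples. Five million cells supply roughly half a milligram to a milligram of protein, thousands of times what you inject, so modest losses won't matter.

At 100 ng, halving a scarce protein could push it below reliable quantification. PARP1 is abundant in HEK293T and yields many tryptic peptides, so half the usual level should remain well within range on a modern nanoflow instrument. Nucleolin and GAPDH are more abundant still. Since most proteins are equal per cell, median normalisation has a sound baseline, and PARP1 is too small a share of total protein to shift it.

Expect normalised PARP1 intensity in the second subline to be about 0.5 times that in the first, a log2 difference near −1, with nucleolin and GAPDH both near a ratio of 1, or a log2 difference of zero. Your plan should recover that pattern as it stands.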